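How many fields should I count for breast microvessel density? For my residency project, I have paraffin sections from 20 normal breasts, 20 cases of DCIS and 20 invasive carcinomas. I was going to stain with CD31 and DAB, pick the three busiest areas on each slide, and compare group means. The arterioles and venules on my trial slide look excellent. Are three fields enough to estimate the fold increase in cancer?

A vessel count arises from two things: how many vessels are present and what fraction your stain reveals. In breast, that fraction can change with diagnosis. Most normal lobular capillaries can be positive for CD36 and undetectable with CD31 or von Willebrand factor. Larger normal vessels and carcinoma vessels are mainly CD31-positive and CD36-negative, while DCIS has a mixture. Your trial slide could thus look excellent while hiding much of the normal baseline, and extra fields would not remove the bias.

I would do the following.

1. Switch to multiplex staining, with CD36 and CD31 in separate channels on every specimen. Add vimentin to help rule out CD31-positive plasma cells, and derive cutoffs from no-primary controls.
2. Adjust the CD31 concentration using lobular capillaries, where expression is often low rather than absent.
3. Replace hotspots with fields spread through intralobular, interlobular and tumor stroma, and keep those results apart.
4. Discard fat cells by their appearance, as they express CD36.
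5. Validate the CD36-only structures on pilot slides. You want to see red cells lined up singly, surrounding laminin, and continuity with CD31-positive vessels.
6. Count a vessel once if it has either marker. Its CD36-positive pericytes do not count separately.
7. Report (CD36-only + CD31-only + double-positive vessels) / area, plus the percentage in each class.
8. Work out m, the CD36-only fraction of all vessels, for each group. CD31 alone multiplies your fold increase by (1 − m in tumor) / (1 − m in normal). For example, if it missed half the normal vessels and no tumor vessels, equal densities would look like a doubling. See whether your conclusion survives other plausible cutoffs.

Experience with this pattern is mixed across labs, so let your pilot show whether it applies to your assay. The variation between pilot fields will also tell you how many you need.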